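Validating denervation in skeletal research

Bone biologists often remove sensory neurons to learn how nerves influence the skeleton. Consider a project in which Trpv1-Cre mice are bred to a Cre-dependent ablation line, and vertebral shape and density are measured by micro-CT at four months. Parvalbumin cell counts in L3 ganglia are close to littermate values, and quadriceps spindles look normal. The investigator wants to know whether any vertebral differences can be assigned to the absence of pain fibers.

That attribution requires examining the proprioceptors of the spine itself. Proprioceptors serving different muscles express different genes during development, and embryonic Trpv1 expression exposes some of those supplying the back to Cre. The quadriceps cannot reveal their loss. Back-type cells also form only about a tenth of L3-L4 proprioceptors, so killing half lowers that count by about 5%. At mid-thoracic levels, the same loss removes about 30%.

Three comparisons with littermates are needed. First, count parvalbumin/Runx3 neurons per ganglion at T6-T9, keeping them separate from lumbar counts. Second, stain erector spinae for VGLUT1 and neurofilament, and record absolute numbers of innervated spindles and tendon organs, since percentages overlook spindles that never formed. Third, stain spinal cord for VGLUT1 and ChAT, and count boutons on motor neurons in the median column (back) and lateral column (limb) separately.

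Deficits confined to the back pathway mean that vertebral changes cannot be credited to pain fibers alone. Lineage evidence does not establish how many cells die or whether the skeleton responds, so both must be measured.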